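When typing goat prion isolates by first intracerebral passage in rodents, it is natural to expect a 19K unglycosylated PrPSc band from BSE and 21K from classical scrapie. Yet experimental goat BSE gives scrapie-like 21K in a minority of ovine ARQ PrP mice (tgShpIX) and in a substantial share of bank voles (Bv109M). The same homogenate gives only 19K in ovine VRQ (tg338), bovine PrP (tg110), tga20 and RIII mice. It also gives only 19K in tg501, which has the same PrP sequence as tgShpIX. Small groups can miss a minority type, so don't assume that these ARQ lines differ, or that a uniform result in one predicts the other. Voles also give both types with sheep BSE and variant CJD. PrP overexpression or genetic background may explain the 21K in tgShpIX mice, but this isn't proven.

Conversely, classical scrapie often gives 19K. Expect it from about three quarters of transmitting isolates in bovine PrP mice, nearly half in VRQ mice and a few in ARQ mice. These hosts may select a hidden CH1641-like component, though this isn't proven.

Comparing transmission across hosts, together with blots of each positive brain, separates goat BSE from classical, CH1641-like and Nor98 scrapie. Inoculate one homogenate into ARQ (either line), VRQ and bovine PrP mice. For each line, calculate efficiency as the fraction of animals positive multiplied by a survival score. Score mean survival as 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter.

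BSE transmits far less efficiently in VRQ mice than in both other hosts, by about 0.5 or more. Scrapie can fall one score step below both, or well below ARQ mice alone, so neither pattern indicates BSE. Confirm the call in bovine PrP mice, where BSE is mostly diglycosylated and scrapie-derived 19K is much less glycosylated. Band size remains useful in RIII mice, where BSE gives 19K and scrapie that transmits gives 21K, even when it is CH1641-like.

The size of the gap is a guide, and its reliability isn't established for other BSE sources, natural goat BSE, low-titre samples or BSE-scrapie mixtures. Before using more animals, score your existing BSE and scrapie references, then rescore with each mean survival shifted by its standard error. Rely on the profile only if BSE keeps a wide VRQ gap that no scrapie approaches.

Treat conflicting results or poor transmission in every line as inconclusive. Do not exclude BSE because some brains show 21K; exclude it only when both the transmission profile and the individual blots support scrapie.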